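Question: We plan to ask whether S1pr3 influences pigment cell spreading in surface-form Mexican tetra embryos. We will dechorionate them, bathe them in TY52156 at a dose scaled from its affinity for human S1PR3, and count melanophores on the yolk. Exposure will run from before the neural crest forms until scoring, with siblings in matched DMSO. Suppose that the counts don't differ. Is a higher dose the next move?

Best answer: The usual worry would be a missed developmental window, but your exposure spans the whole process.

What remains is that both the target and the dose are borrowed from a distant species. Selectivity describes how a compound treats particular proteins under particular conditions. Change the proteins, put an embryo's skin in the way, and it may no longer hold. Your low dose could do nothing and make S1pr3 seem dispensable. A high one could move the pigment cells through a different receptor and make S1pr3 seem essential.

The second risk is real in zebrafish, where 100 µM TY52156 in the water acts selectively on S1pr1. Other labels fare badly too. At 50 µM, VPC23019, nominally for S1PR1 and S1PR3, appears also to block S1pr2 and S1pr5a, and the S1PR2 antagonist JTE013 leaves S1pr2 overexpression unrescued. The evidence is limited and the cause unproven, so tetras might match neither zebrafish nor humans.

Run your dose series on embryos in which you know which receptor is causing the phenotype. Find out which S1P receptors the tissue expresses, and prepare tetra mRNA for each, including S1pr1 and any S1pr3 duplicates. Inject them singly at the one-cell stage, adjusting until each gives a consistent, visible defect. Split every group among vehicle and candidate antagonists, and compare the proportions affected. A suitable drug and dose should rescue the S1pr3 embryos and no others. Take that treatment back to the melanophores, and check any effect with a transient CRISPR knockout.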